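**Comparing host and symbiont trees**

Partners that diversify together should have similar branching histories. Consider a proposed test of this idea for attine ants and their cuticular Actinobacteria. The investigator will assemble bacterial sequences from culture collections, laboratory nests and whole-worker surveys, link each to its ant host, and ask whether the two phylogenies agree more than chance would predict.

The test assumes that every link represents a natural cuticular association, and these sources cannot ensure that. A whole-worker sequence may come from the gut, where some Panamanian attines house *Pseudonocardia* nearly identical to those on other species' chest plates. A laboratory sequence may represent a pairing unseen in nature. Captive *Mycetomoellerius zeteki* plates can bear *Amycolatopsis* and, on much slimmer evidence, *Pseudonocardia*, while wild plates show neither. False links can create or obscure agreement between trees.

Establish the links first. Retain existing records only when the bacteria were identified by sequencing from cuticles of freshly caught field workers. For missing hosts, collect wild foragers and newly emerged workers, and sequence their plates and guts separately, without culturing and with blanks. Apply the same care outside the canal zone, where these patterns remain uncharted.

Why do captive ants carry different bacteria? Most likely they acquire them in captivity, although growth of previously rare or gut-dwelling bacteria would explain it too. Field sampling excludes them either way, so run the test only on links confirmed from wild cuticles.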